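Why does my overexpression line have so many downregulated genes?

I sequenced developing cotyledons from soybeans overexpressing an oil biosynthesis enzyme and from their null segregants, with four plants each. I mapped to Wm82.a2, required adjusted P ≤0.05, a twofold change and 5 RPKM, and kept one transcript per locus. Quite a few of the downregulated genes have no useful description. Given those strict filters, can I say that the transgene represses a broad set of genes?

Best answer: First find out how many of those entries are ribosomal DNA. Wm82.a2 gives ordinary gene identifiers to dozens of rDNA segments. If your transgenic libraries contain less leftover rRNA, these can all appear repressed and may supply a quarter to a third of that list. Your filters won't catch them, because they are abundant, change consistently and occupy separate loci.

BLAST the transcripts against soybean nuclear, chloroplast and mitochondrial rRNAs. Begin at roughly 90% identity across 100 bases and examine near misses. Don't rely on descriptions, and keep ribosomal protein genes, which make real mRNAs.

Drop the matches from the count matrix and repeat normalization and testing. Show your up and down totals with and without them.

Also calculate f, the fraction of each library's reads matching rRNA, and plot it by genotype and extraction batch. The flagged models should move by about the between-genotype ratio of f/(1−f).

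The evidence for this problem is limited, so your proportion and direction may differ. Unequal carryover is plausible, but claiming a real rRNA change would require an independent assay on unselected RNA.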